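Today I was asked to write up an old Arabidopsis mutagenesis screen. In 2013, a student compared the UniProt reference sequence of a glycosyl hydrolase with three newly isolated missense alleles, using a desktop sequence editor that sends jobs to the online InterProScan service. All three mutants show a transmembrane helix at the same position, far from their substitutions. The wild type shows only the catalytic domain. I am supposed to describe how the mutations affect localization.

A quick write-up would claim that the mutations create an anchor, when the wild type probably has it too. The service behind that editor could then skip transmembrane predictions for exact UniProt matches, reportedly over licensing. Changing one residue brought them back, and each mutant is just such a change.

I will run TMHMM and SignalP directly on all four sequences and compare those outputs. If the wild type shows the same helix, the apparent gain was an artifact. Until then, its membrane status goes down as undetermined.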